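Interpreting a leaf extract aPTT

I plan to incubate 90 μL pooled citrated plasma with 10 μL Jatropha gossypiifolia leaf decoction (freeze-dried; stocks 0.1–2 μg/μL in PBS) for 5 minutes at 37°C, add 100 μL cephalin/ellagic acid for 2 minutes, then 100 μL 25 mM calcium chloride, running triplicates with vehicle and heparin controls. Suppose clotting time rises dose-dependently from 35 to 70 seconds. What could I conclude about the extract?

The aPTT was designed for citrated plasma with little else added. It assumes that the calcium you supply comfortably overcomes the citrate and that the plasma proteins stay in solution. A leaf decoction could challenge both assumptions, so it is worth checking the amounts.

Leaves contain organic acids and polyphenols that bind calcium, which could delay clotting simply by depleting a reagent. You add 2.5 μmol of calcium against roughly 1.5 to 2 μmol of citrate, leaving free calcium in the low millimolar range. Doubling the clotting time would require removing most of that surplus. Your highest dose is only 20 μg of extract. Even as pure oxalic acid, it could bind only about 0.2 μmol, and a more realistic chelator content of roughly 10% would bind about 0.02 μmol. Chelation is therefore too small to explain the result.

Tannins could also precipitate proteins indiscriminately. However, those 20 μg meet roughly 6 mg of plasma protein, a 300-fold excess, so bulk loss of fibrinogen or other proteins is unlikely. Preferential binding to a clotting factor remains possible, but that would be a mechanism of anticoagulation. So little extract in PBS should also barely shift the pH, and your vehicle control covers the dilution.

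You could conclude that the extract has dose-dependent anticoagulant activity in vitro, doubling the aPTT at 0.2 mg/mL in the plasma incubation (about 67 μg/mL in the final reaction), assuming 70 seconds corresponds to your top dose. This is consistent with interference in the intrinsic or common pathway, including contact activation. It does not identify the target or establish an effect in vivo. Prothrombin and thrombin times would be the natural next steps to locate the activity.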